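Replicates that share a constraint can agree closely without being reliable. Repeated simulations of a cyclic peptide, for example, may all favour one incorrect shape because none crosses the barrier to leaving it. Changing the sampling protocol exposes the trap. In general, repetition measures only the variation that it permits.

Consider a case from brain imaging.

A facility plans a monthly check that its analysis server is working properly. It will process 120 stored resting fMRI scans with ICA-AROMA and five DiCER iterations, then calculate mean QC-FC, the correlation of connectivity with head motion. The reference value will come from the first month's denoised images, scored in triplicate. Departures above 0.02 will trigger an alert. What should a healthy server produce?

The triplicates share all their upstream processing, so their agreement cannot predict what happens when it is redone. They are confined to one set of ICA decompositions as the simulations are to one shape, although here a new random start suffices to change the result. Each month supplies such a start, so the facility should expect frequent false alerts.

ICA-AROMA's randomness is not averaged away by a cohort, and subsequent DiCER amplifies it. Swings of around 0.06 either way are possible with nothing broken. Build the reference from about ten independently seeded runs, each repeating every step from the ICA onward. Record their mean and range as a guide to what a healthy server produces from fresh starts, and, since small faults could hide within that spread, base the monthly alert on repeating one of those runs with its seed fixed.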